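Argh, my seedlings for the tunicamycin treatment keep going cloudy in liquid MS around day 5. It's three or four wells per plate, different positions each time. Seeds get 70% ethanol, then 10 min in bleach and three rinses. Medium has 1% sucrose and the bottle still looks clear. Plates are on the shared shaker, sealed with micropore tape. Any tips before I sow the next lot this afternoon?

Scattered wells and a clear bottle suggest a few contaminated seeds. Use freshly diluted bleach at about 1 to 2% hypochlorite with 0.05% Tween 20, mix throughout the 10 minutes, remove any chaff and rinse five times in fresh sterile water. Try another seed batch if you have one.

Splashing or handling is next likeliest, so sow in the hood, keep wells under half full and shake at about 80 rpm. Leave a few seedless wells per plate, some with a drop of final rinse water from the bottle. If only seeded wells cloud, blame the seeds.

As a backup, germinate some on agar today and transfer clean seedlings to liquid a day before treatment. Discard cloudy wells, since microbes can alter the stress response.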